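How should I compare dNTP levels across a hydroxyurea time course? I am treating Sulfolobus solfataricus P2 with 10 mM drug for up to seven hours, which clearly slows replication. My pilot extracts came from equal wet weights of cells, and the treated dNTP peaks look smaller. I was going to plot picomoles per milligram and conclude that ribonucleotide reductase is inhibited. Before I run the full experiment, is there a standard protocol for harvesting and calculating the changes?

Measure NTPs and intact cell numbers alongside your dNTPs, and normalize to summed NTPs only if they track the intact cells. Wet weight includes dead cells that have lost their nucleotides. Your exposure can kill half the culture or more, so smaller peaks need not mean enzyme inhibition.

1. Predict production and use separately. Sulfolobus relies on a class II reductase that hydroxyurea appears to spare. If replication slows while production continues, dNTPs should build up until feedback or breakdown catches up.

2. Add lower doses and earlier harvests, including the mildest treatment that slows replication. Measure viability, intact cells and DNA content throughout, with untreated cultures alongside.

3. Filter equal cell numbers, about 3 × 10¹⁰ per sample, and transfer them into ice-cold 10% trichloroacetic acid with 15 mM MgCl₂. Quantify the four dNTPs and four NTPs from each extract.

4. Check total NTPs per intact cell. A fall would inflate your ratios, while a rise would imitate depletion. If either occurs, work with dNTPs per intact cell.

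5. Otherwise, compute R = (treated dNTP/ΣNTP) ÷ (untreated dNTP/ΣNTP) for each one. As a rough guide, expect 2 to 3 for dATP, dGTP and dTTP, and as low as 0.5 for dCTP, possibly because of deamination.

6. Read the whole pattern. Mostly rising pools argue against general precursor starvation, whereas several large drops point toward limited supply. A modest dip in dCTP alone might affect forks, but it does not demonstrate reductase inhibition.

7. Show the absolute amounts too, and note whether cells have collected in early S phase, since that alters population averages.

Those expected sizes rest on thin evidence, other labs' results are mixed, and reduced consumption has not been directly tested as the cause. See whether the pattern holds in your own replicates.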